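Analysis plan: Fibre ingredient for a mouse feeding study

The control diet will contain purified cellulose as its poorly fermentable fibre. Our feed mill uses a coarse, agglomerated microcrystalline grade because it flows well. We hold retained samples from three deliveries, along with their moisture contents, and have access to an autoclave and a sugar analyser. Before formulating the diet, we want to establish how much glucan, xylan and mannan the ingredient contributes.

We will ball-mill and dry the ingredient, then swell it for four hours at room temperature in 72% (w/w) sulfuric acid. The conventional hour can leave agglomerated cellulose undissolved, making the fibre appear richer in hemicellulose than it is.

Accurately weighed triplicates of about 5 mg will be fully wetted with 50 µL of acid. After swelling, they will receive 1.45 mL of water and an hour at 121 °C alongside sugar standards. We will centrifuge, record pellets and assay the supernatants.

Each polymer will be reported as 100 × total sugar mass in the hydrolysate × anhydro factor ÷ (dry mass × fractional standard recovery), using 0.90 for hexoses and 0.88 for pentoses. Totals will remain unnormalised so that losses stay visible.

Because evidence for this timing is sparse, we will also run one-hour swells and a readily hydrolysed cellulose. A glucose gain with stable xylose and mannose will justify four hours, while a xylose decline will flag degradation. Any deficit, possibly several percent, will be reported and prompt checks for lignin and extractives.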